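Assays that share a weak point can be unanimous and wrong. A yeast beside a killer strain may form a late halo of elongated, living cells. Tests for clearing, dead cells and colony loss all score it as unresponsive, since none of them looks at shape.

Likewise, fluorescent cargoes freed from one type of tether cannot establish that starvation slows protein export generally. Starvation might merely slow their release, although that is unproven. Each case needs a measurement that bypasses the common step.

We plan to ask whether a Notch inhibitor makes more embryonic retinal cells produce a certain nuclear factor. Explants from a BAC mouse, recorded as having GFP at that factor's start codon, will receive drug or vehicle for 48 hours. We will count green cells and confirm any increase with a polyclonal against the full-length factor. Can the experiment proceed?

The confirmation may rest on the same product as the first count, and would then repeat its errors. The transgene corresponds to the shared tether. If the drug activates it inappropriately, and its GFP carries a recognisable native fragment, both counts will rise without any more native protein. Unlike the yeast tests, they would report a response that isn't there.

A start-codon insertion on paper can still encode a fusion, so do the following first.

1. Examine single confocal planes from transgenic and nontransgenic retina for cytoplasmic stain that mirrors GFP.
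2. Amplify from the 5′ untranslated region into GFP, then sequence and translate the product.
3. Stain other cells expressing any fusion found.
4. If they stain, disregard double labelling and count antibody-positive nuclei in drug-treated and vehicle-treated nontransgenic explants.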